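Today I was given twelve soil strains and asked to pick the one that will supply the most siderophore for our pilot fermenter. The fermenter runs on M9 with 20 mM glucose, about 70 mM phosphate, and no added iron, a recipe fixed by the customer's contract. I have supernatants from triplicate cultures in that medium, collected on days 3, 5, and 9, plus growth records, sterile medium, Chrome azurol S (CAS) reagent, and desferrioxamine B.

Most people would begin by assaying these supernatants and putting the strains in order of titer. Is there a reason for me to do more?

A ranking from one medium misleads when the question is what strains can produce under suitable conditions. A strain that looks weak on glucose may excel on succinate, or the reverse, so an open search needs both. Here, however, the contract fixes the medium, and the cultures were grown in it. Excellent production on another substrate would do nothing for this fermenter. The straightforward ranking answers the question, and I will go ahead with it.

1. I will dilute the supernatants and sterile medium fivefold in water, since this much phosphate interferes with CAS. With reagent added, the diluted medium should read like water, which I will confirm.
2. I will prepare a desferrioxamine B series in equally diluted medium, so that standards and samples have the same background.
3. I will add the same proportion of reagent to everything, wait for the color to stabilize, and read at 630 nm.
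4. If a sample exceeds the linear range, I will dilute it further and repeat the reading with a matching blank and standards.
5. I will calculate (blank − sample)/blank, convert that fraction using the standard curve, and multiply by the total dilution factor.
6. I will average the triplicates for each day and take each strain's highest mean. I will note when it occurs, because titers can peak and fall and the operators need to choose a harvest time.
7. I will order the strains by that value, treating close results as ties because desferrioxamine equivalents are only semiquantitative.

My report will recommend the leader, or the tied leaders, for this medium, with the growth records attached. The samples already on my bench are enough to make that choice.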